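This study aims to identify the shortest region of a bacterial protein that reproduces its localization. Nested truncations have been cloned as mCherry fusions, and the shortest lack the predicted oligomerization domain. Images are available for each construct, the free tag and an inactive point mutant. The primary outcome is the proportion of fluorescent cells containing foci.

Most analysts would first select the shortest fusion that forms foci. However, limited evidence suggests that mCherry self-association can replace a deleted dimerization domain, even with both controls diffuse. We will therefore compare that fragment on monomeric superfolder GFP (V206K) and on two dimerizing versions (alanine 206 or N149Y), matching linkers and protein levels. We will conclude that no added dimerizer is needed only if the monomeric fusion localizes. If only the dimerizing versions localize, with free tags diffuse, we will report sufficiency when dimerized. Foci unique to mCherry will be reported as tag-dependent.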